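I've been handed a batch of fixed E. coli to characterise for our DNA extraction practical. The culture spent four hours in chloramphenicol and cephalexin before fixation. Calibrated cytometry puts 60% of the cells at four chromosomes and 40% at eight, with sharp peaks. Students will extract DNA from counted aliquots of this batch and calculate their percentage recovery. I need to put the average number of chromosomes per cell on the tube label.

Seeing chloramphenicol makes me ask which moment my number has to describe. If I wanted origins at drug addition, this would be only an upper bound, because initiation can outlast the translation block and the extra rounds still give sharp peaks. I would use rifampicin with cephalexin for that job and, since labs disagree about the effect, check the two treatments on halves of one culture.

But the students are extracting these very cells, after treatment. My label has to describe what is in the tube now. Any chromosome begun after the drugs went in is real DNA available for extraction, and belongs in the total.

So I can take the usual mean, Σ n·f(n), with f(n) being the fraction of cells carrying n chromosomes. That gives 4 × 0.60 + 8 × 0.40 = 5.6, with no correction or repeat needed.

I'll write "5.6 chromosomes per cell after chloramphenicol runout". Students can multiply 5.6 by their cell count and the mass of one chromosome, then express their recovered DNA as a percentage of that amount.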